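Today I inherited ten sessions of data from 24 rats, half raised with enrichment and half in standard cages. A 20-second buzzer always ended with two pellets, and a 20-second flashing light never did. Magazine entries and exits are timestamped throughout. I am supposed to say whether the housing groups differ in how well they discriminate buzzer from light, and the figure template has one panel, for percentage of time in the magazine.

I will need four panels. Even cagemates can show the same learning differently, and a rat that rushes over but leaves quickly looks poor on time. Three panels will hold time, entries and 20 seconds minus latency. The fourth will hold first principal component scores, fitted rat by rat to those measures after z-scoring across all of that animal's trials, with higher meaning more approach. If housing changes the cue difference only in raw measures, I will suspect response style. Evidence for the composite is still sparse, so I will compare it with each rat's own curves.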